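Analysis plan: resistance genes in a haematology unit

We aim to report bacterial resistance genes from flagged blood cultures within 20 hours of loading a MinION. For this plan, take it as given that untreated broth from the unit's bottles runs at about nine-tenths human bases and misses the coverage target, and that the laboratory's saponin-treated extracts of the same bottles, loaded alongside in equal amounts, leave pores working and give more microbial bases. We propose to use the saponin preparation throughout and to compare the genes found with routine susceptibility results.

Positive blood culture broth typically holds more microbial than human DNA, with the patient contributing about a third of the bases. In such broth, complete host removal would add only about 60% to the microbial data, and the MolYsis and QIAamp DNA Microbiome kits leave at least one laboratory with impure DNA and no usable reads. That is why the normal starting point is direct QIAamp BiOstic Bacteremia extraction followed by computational filtering.

This unit's bottles are different. With only a tenth of bases microbial, the ceiling on improvement is tenfold, and the extra coverage is needed. The saponin preparation also meets both conditions for adopting depletion, because the pores survive and microbial output is higher than from matched direct extracts. Nothing here argues against the proposal.

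The work will run as follows.

1. We will sample each bottle promptly after it flags and apply the laboratory's existing saponin and extraction protocol unchanged.
2. We will check purity, using a 1.8× AMPure XP bead cleanup when A260/230 falls below 2.2 or A260/280 below 1.8.
3. We will barcode and pool the extracts as the laboratory normally does, and sequence for up to 20 hours without adaptive sampling.
4. We will pass the reads through NoHuman at default settings, because some patient DNA will remain after treatment.
5. We will identify the organism, assemble its genome and estimate depth by dividing its sequenced bases by its genome length.
6. We will search the assembly for resistance genes and compare them with the susceptibility results. Reliable detection takes about 25-fold coverage, so an undetected gene in a shallower sample will be recorded as undetermined.
7. If samples finish below that depth, we will put fewer on each subsequent flow cell.

Saponin depletion is accordingly the preparation for every bottle in this study.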